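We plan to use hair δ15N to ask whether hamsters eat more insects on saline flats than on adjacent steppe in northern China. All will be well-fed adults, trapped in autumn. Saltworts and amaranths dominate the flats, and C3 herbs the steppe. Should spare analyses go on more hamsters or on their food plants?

Best answer: Starvation can raise δ15N, but your animals will be well fed. What matters more is that the groups differ in a second ingredient of the score. Whichever has more of it can seem to have more of the property under study. In super-resolution microscopy, for instance, scarce proteins give noisy images, so greater abundance can probably pass for closer association with a marker.

Your second ingredient is C4 food, which could make hamsters on the flats look more insectivorous, just as it can make livestock look fed on manured crops.

Choose the plants. Wild C4 herbs in this region average about 2.3‰ above coexisting C3 herbs, or 1–5‰ by species, but other findings are mixed, so measure the parts eaten at your sites. Estimate each group's C4 share from δ13C, multiply the difference by your offset, and subtract that before inferring insect eating.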